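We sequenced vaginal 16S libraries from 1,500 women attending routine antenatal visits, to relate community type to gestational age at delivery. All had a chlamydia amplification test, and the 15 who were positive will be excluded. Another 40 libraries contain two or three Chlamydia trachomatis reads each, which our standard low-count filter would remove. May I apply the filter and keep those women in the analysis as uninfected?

Yes, apply the filter and keep the clinical labels. Chlamydial reads in test-negative women can mostly reflect missed infections when a cohort is heavily infected, because occasional sampling failures among many cases then make up a sizable share of a small negative group. That situation calls for qPCR on separate specimens and reclassification.

Your prevalence, however, is 1%. The infected fraction among negatives is p(1−Se)/[p(1−Se)+(1−p)Sp], where p denotes prevalence, Se clinical sensitivity and Sp specificity. With sensitivity between 90% and 95% and near-perfect specificity, that comes to 0.05–0.1%, or about one woman in your whole negative group. Diagnostic misses cannot plausibly account for 40 libraries. Background contamination or barcode cross-talk is much the likelier source of these trace counts.

Carry out your usual review of blanks and plate layout, use the same filtering threshold for every library and state it in your methods. Exclude all 15 clinical positives as planned, whether or not they have chlamydial reads. You can then assign community types and model gestational age.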